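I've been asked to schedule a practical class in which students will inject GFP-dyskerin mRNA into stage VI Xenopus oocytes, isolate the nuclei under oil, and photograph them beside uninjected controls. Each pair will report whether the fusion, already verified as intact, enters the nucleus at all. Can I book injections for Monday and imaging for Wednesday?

Leakage during dissection would be the obvious worry, but isolation under oil retains soluble nuclear protein.

This does involve new protein meeting structures that are already complete, where a resident can be shut out if older copies seldom leave. Tagged dyskerin fails to build up in oocyte nucleoli, probably for that reason, although its partner Gar1 succeeds. A class on nucleolar targeting would need embryos.

These students, however, are scoring only nuclear entry. Dyskerin reaches the oocyte nucleus, and fluorescence there gives the same answer whether or not any is nucleolar. I'll keep the oocytes, have the class inject about 1 ng on Monday, and book the microscopes for Wednesday, within the usual one to three days.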